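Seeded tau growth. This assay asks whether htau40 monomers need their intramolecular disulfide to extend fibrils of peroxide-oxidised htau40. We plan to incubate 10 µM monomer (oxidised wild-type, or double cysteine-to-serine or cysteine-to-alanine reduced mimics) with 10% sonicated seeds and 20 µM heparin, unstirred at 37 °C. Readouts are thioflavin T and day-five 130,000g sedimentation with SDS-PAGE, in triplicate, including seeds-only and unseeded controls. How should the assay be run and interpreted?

Let's start with what the substitutions do besides removing the bridge. Could serine or alanine simply fail to stack on the seed? That would require two small changes to abolish templating, and tau fibrils generally tolerate these replacements. If both the polar and nonpolar versions fail, side-chain mismatch is much less likely than a missing loop.

Next, peroxide also oxidises methionines, so our wild-type differs in a second way. These lie mostly outside the repeat core, making an all-or-none effect unlikely, and giving the mutants identical peroxide treatment and cleanup removes the difference.

Heparin can also nucleate tau, but unstirred nucleation is slow, and our unseeded controls will reveal any contribution by day five.

So we run the assay as planned, with matched monomer treatment, residual peroxide removed and no reductant, which would attack the seeds' bridges too. We subtract seeds-only signals and compare each monomer with its unseeded control, using sedimentation to confirm growth because thioflavin brightness varies between folds. If wild-type grows promptly while both mimics remain soluble, with only about a tenth of the tau pelleting, we conclude that extending these seeds depends on the disulfide. Seed-dependent growth of either mimic means it is dispensable.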